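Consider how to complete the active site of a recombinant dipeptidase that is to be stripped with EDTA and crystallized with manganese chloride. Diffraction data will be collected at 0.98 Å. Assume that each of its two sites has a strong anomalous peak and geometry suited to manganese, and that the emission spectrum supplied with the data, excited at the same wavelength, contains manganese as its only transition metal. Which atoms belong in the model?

The added metal is an unsafe choice when only the recipe supports it. Trypanosoma brucei acidic leucine aminopeptidase, for example, can contain what is most likely manganese despite EDTA treatment and crystallization with zinc alone. An unexpected or missing element in the fluorescence spectrum calls for testing each site at different wavelengths.

In this example, the spectrum agrees with the recipe. Excitation at 0.98 Å would reveal zinc, yet only manganese appears, and the peaks and geometry support it. Measurements across the zinc edge are unnecessary. Model manganese at both sites and refine normally.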